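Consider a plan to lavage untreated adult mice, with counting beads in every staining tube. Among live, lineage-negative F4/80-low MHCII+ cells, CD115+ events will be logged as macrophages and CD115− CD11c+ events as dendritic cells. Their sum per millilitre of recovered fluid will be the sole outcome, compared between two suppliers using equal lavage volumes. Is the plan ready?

Uneven fluid recovery might seem a problem, but the outcome is a concentration after equal volumes have been instilled.

What catches the eye is identity resting on one marker, since anything else bearing it swells the count. A mouse's resident bacteria can inflate the apparent recovery of an introduced strain in this way, by sharing its sequence type. Here, CD115+ CD11c+ cells do include apparent dendritic cells, which will be logged as macrophages. Separate lineage counts would need intracellular RELMα to divide them.

The error changes an answer, however, only if that answer depends on which column a cell enters. This study uses the sum. Every cell wrongly added to one column is missing from the other, so the total is exact even if the suppliers' mixtures differ. Run the surface panel as planned, add the two gates for each mouse, and compare the combined concentrations.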